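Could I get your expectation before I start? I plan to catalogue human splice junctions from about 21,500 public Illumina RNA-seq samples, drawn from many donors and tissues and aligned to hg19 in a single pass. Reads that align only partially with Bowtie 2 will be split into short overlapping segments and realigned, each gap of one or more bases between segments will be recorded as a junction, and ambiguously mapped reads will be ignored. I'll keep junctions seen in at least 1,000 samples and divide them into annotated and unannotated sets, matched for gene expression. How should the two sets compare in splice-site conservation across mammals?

The readout responds to sequence that is present in hg19 but missing from a read. Splicing produces such gaps, but so does a deletion in the donor's genome. With a one-base minimum and no splice-motif requirement, both count as junctions.

Recurrence does not separate them. One thousand samples is under 5% of the collection, so common deletion alleles in expressed sequence, and places where hg19 carries a rare insertion, can pass. Bowtie 2 absorbs many short deletions into ordinary alignments, but longer ones and those near read ends can reach the splitting step. Across many donors, these could plausibly supply thousands of calls or more, nearly all unannotated. Expression matching would not remove them.

Aligner-specific errors could also recur, although discarding ambiguous reads limits them. Agreement with a second aligner would not resolve the deletions, because those gaps really exist in the reads.

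Even if no unannotated splicing occurred, this pipeline would yield a recurrent unannotated set with poorly conserved boundaries. Real unannotated sites are also expected to be less conserved than annotated ones, so the contamination would resemble a biological result.

The annotated set should show strong conservation peaks at the GT and AG positions, and the unannotated set much weaker ones, but that difference cannot be attributed wholly to splicing. Before comparing them, inspect gap lengths, require roughly 50 bases or more and recognised splice motifs, and exclude known deletion variants. The remaining unannotated sites will probably still be less conserved, by a smaller margin.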